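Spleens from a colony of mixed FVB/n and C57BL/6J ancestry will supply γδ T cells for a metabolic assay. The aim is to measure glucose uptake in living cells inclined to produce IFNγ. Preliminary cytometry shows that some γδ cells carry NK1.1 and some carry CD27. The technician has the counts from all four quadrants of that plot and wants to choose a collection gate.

Each subset contributes its abundance multiplied by its NK1.1-positive fraction to an NK1.1 gate. The gate therefore multiplies the CD27⁺-to-CD27⁻ ratio by:

R = (NK1.1⁺ fraction of CD27⁺ cells) / (NK1.1⁺ fraction of CD27⁻ cells).

Expect R above one in C57BL/6J, favoring IFNγ-biased cells, but below one in FVB/n lung and nodes, favoring IL-17-biased cells. Neither direction is established for mixed-background spleen, so calculate R for each mouse. Meanwhile, collect CD27⁺ γδ cells irrespective of NK1.1. Add that requirement only if cytokine staining of stimulated retained and rejected fractions justifies the loss.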